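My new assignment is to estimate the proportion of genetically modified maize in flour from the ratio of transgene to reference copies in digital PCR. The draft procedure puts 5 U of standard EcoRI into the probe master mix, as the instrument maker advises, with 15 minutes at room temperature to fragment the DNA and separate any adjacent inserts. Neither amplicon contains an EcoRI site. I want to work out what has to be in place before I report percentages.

A rushed percentage could treat intact DNA as digested, and might come out low if joined inserts share a partition. The maker's advice doesn't establish that cutting happens. In QX200 EvaGreen Supermix, a similar dose of HindIII-HF or BamHI-HF does little to genomic DNA in a quarter of an hour on the bench, yet ScaI-HF cuts it. Presumably some enzymes are more sensitive to that pairing of mix and temperature. I can't infer from this how standard EcoRI will fare in a probe mix, so I'll look.

I need three agarose lanes: untreated DNA, an EcoRI digest in its own buffer, and about 140 ng in 22 µL of our 1× mix with exactly the drafted dose, time and temperature. Flour DNA can already be sheared, so I'll use intact maize DNA to make a new smear obvious.

If lane three looks like lane two, EcoRI stays. If it looks like lane one, I'll try 5.5 U of ScaI-HF, assuming its sites suit the inserts and amplicons, and start the flours after a repeat gel and a run with blanks and a fresh standard.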